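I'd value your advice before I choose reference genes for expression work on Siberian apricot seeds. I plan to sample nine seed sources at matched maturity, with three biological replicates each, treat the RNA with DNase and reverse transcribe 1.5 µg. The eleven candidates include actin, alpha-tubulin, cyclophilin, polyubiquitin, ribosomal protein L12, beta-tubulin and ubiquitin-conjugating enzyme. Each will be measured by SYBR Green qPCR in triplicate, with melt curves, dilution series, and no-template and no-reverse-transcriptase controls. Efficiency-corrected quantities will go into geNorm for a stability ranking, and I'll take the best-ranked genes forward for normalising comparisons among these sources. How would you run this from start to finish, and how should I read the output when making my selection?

The quantities are workable. In a typical 20 µL reaction rated for 2 µg or more, 1.5 µg of RNA should not saturate reverse transcription. Tenfold dilution gives 200 µL, against about 66 µL for eleven triplicate assays at 2 µL each. Inhibitors from oily, phenolic seeds should be diluted adequately, which the dilution series will check.

The larger risk is that geNorm scores the constancy of ratios between genes, so genes that move together look stable. Alpha- and beta-tubulin supply one heterodimer and are often co-regulated, actin may follow them, and the two ubiquitin-pathway genes may also covary. As a rough illustration, tubulins sharing 0.5 cycles of biological variation, each with 0.15 cycles of independent noise, have a pairwise standard deviation of only 0.21. Two steadier, independent genes varying by 0.25 each score 0.35 and lose. Matched maturity reduces shared variation but does not remove differences among sources, and the planned controls cannot reveal this bias.

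The ranking should therefore not be adopted automatically. Extract intact RNA from all 27 samples, reverse transcribe together, confirm single products, clean controls and roughly 90 to 110% efficiency, and keep each gene's samples on one plate where possible. Run geNorm on all candidates, then repeat it with only one member of each related group. A gene that drops sharply without its partner was probably being propped up. Cross-check with NormFinder grouped by source and with Cq spread at equal RNA input. Choose two or three consistently good genes from different functions, using M below about 0.5 and pairwise variation below about 0.15 as guides, and normalise to their geometric mean.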